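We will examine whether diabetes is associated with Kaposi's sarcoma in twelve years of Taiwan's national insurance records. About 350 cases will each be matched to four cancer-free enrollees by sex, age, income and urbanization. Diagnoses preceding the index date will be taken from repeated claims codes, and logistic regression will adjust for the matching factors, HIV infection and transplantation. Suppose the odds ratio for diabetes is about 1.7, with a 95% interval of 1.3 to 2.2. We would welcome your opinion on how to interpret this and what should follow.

If I imagine this estimate proving wrong despite good matching, I first suspect something the model never saw, such as end-stage renal disease, hypertension or chronic liver disease. To explain an odds ratio of 1.7 entirely, an omitted factor would need associations of about 2.8-fold with both diabetes and Kaposi's sarcoma, or a stronger link on one side to offset a weaker one. Renal failure could be that strong, but it is rare. Using rough figures, if it affected 3% of people with diabetes and 0.5% of others and quadrupled risk, it would inflate the estimate by only about 7%. Hypertension is common but has no established strong effect on this tumour, and liver disease seems too weakly linked to close the gap. Renal failure also often results from diabetes, so adjusting for it could remove part of a real effect.

Next I wonder about corticosteroids, which can cause both conditions. If sustained use were roughly 6% versus 3% and quadrupled risk, the inflation would be about 8%, again far short of 70%.

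Finally, I consider how diabetes enters the record. People being investigated for skin lesions get blood tests, so cases could have diabetes discovered just before the index date. Repeated codes would not reveal that bias. However, roughly a third of the diabetes among cases would have to reflect extra detection, which seems unlikely where controls also have ready access to care.

I would interpret the result as a credible, moderate association, with about 70% higher odds of Kaposi's sarcoma in people with diabetes. I would follow it with sensitivity analyses that ignore diabetes first recorded in the preceding year or two and add steroid use and those comorbidities, expecting modest attenuation. Claims cannot establish causation or separate more frequent KSHV infection from greater progression, so the next study should relate diabetes and HbA1c to disease among KSHV-seropositive people.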